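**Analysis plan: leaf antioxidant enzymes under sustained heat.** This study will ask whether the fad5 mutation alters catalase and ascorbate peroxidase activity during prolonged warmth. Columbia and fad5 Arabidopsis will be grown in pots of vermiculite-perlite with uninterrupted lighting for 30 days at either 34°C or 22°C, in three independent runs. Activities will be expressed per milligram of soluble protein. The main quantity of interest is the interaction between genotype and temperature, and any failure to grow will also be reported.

**Required conditions.** Heated plants will be kept at a relative humidity of 80% or greater. Both lines need approximately this level for extended growth above about 32°C, although support for the figure is anecdotal. Changing temperature alone would risk comparing arrested plants with growing controls. Our chambers already regulate humidity, so no preliminary comparison with ordinary air and sub-irrigation is needed.

Seedlings will first spend seven days at 17°C, chosen as a practicable routine with no claim to superiority. Controls will be held near 60% humidity, giving both treatments a vapor pressure deficit of about 1.1 kPa.

**Checks before modeling.** We will review temperature and humidity logs from rosette height, together with weekly counts of new leaves. Temperature drift matters because 34°C seems to be near the upper limit for long-term culture even in moist air.

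**Inference.** We will model activity by genotype, temperature and their interaction, accounting for run and chamber. Growth failure in a run that stayed well below the humidity target will not be reported as a heat limit. That run will be repeated at 80% or greater.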